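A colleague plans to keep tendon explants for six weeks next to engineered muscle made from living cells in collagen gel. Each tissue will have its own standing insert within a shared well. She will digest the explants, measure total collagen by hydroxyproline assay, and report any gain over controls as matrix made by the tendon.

The assay cannot tell whose collagen it measures. Beside a collagen-based skin model, nematode larvae can acquire a coat of cells and matrix over weeks despite separate standing inserts. That is not established for tendon, and labs report differing results, so she should test her own arrangement. She should stably label only the muscle construct's cells, culture explants beside it and in separate wells beside cell-free gel, and image them after six weeks of identical handling. Labelled cells on co-cultured explants mean failed separation. I recommend crediting the tendon only after separation is confirmed.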